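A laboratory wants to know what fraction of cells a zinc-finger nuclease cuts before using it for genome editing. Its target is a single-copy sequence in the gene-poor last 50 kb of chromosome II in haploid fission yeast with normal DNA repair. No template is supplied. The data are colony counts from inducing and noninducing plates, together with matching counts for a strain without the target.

Let c be the fraction cut and r the fraction of those that recover. Normalized survival is S = (1 − c) + cr, so c = (1 − S)/(1 − r).

Reading death as cutting assumes r is near zero. However, a dispensable tip can be lost, and degradation can run about 20 kb inward to a repeat that recombines to supply a new end. As r approaches one, S approaches one regardless of c.

Therefore, move the target between essential genes, away from flanking direct repeats, confirm that cutting kills, and only then estimate c as 1 − S.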